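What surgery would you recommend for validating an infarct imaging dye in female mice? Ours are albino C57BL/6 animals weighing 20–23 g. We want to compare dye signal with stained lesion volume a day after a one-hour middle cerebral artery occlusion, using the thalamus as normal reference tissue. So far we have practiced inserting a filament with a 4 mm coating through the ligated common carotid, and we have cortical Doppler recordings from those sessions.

Best answer: Keep the common carotid open for the whole occlusion. Around half of C57BL/6 mice are missing the basilar contribution to the posterior cerebral artery, so closing the carotid can kill hippocampal and thalamic tissue. That can about double the lesion and would ruin your reference region.

Two other changes must accompany this. Shorten the coating, since 4 mm can obstruct the posterior artery even with the carotid open. Also tie the pterygopalatine artery temporarily, or collateral blood will make the infarcts inconsistent.

Allow an extra 10–15 minutes, and use your approved anesthesia and pain relief.

1. Retract the hyoid gently toward the nose with a suture around its tip, where the stylohyoid attaches.
2. Tie and cut the occipital artery. Move the posterior belly of the digastric laterally to reveal the pterygopalatine artery while sparing adjacent nerves.
3. Divide the external carotid between two distal ligatures.
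4. Close the pterygopalatine artery with a slipknot.
5. Hold tension on the external carotid stump sutures to limit bleeding, and introduce a filament 0.23 mm in diameter with 1.5 mm of coating.
6. Advance to an abrupt Doppler drop and fasten the filament at the stump. Put no ties or clips on the common or internal carotid.
7. An hour later, remove the filament, seal the stump, and undo the slipknot.

Look for a flow reduction above 80%, and check placement and the slipknot if you fall short. Express the lesion as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume to correct for edema.

This approach rests on limited work in young males, and not every laboratory finds the same, so pilot it in your females. Cortical Doppler cannot vouch for the thalamus. Stain posterior sections, and if you find infarcts there, revisit coating length and carotid patency before trusting your reference.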